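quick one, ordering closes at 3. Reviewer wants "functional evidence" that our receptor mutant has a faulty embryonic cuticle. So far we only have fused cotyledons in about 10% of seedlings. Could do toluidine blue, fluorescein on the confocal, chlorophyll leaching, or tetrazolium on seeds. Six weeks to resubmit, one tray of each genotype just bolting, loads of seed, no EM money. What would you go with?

Order toluidine blue O and Tween 20, and stain embryos from your bolting trays, since seedlings can leak even when their embryos did not. Tag flowers as they open. Dissect stage-matched embryos that fill the seed but haven't dried, roughly two weeks later. Younger wild type stains too, so check a few ages first.

Stain undamaged embryos in small baskets for one minute in 0.05% dye with 0.4% Tween 20, then rinse five times in water. Score about 50 per genotype blind, in three harvests, alongside wild type and ideally a known embryonic cuticle mutant or your complemented line. Count unfused embryos separately, since staining there shows that the defect goes beyond torn fusions.

Meanwhile, stain four-day dark-grown seedlings from your existing seed as support. Leakage only in seedlings suggests a later failure.

Fluorescein is the backup if the difference is subtle. Skip tetrazolium, which mainly reports seed coat permeability, and leaching, which suits rosettes better.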